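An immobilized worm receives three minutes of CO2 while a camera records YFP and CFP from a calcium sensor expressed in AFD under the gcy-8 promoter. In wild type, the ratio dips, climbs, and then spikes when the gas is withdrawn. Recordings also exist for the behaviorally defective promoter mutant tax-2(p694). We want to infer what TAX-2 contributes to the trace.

A promoter deletion changes expression without necessarily ending it in AFD. Testing requirement therefore takes a null imaged alongside: tax-2(ot25) lacks the late rise that p694 enhances, though neither loses every phase.

Opposing phases cancel in averages, and the spike dominates maxima. Hence each phase needs its own (Rf − R0)/R0, where Rf is its ratio and R0 precedes the relevant gas switch.

Finally, brightness follows gcy-8 activity, which depends on tax-2. Nulls consequently yield fewer photons, so keep dim animals, lengthen exposures, match controls and confirm that normal responses would exceed noise.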